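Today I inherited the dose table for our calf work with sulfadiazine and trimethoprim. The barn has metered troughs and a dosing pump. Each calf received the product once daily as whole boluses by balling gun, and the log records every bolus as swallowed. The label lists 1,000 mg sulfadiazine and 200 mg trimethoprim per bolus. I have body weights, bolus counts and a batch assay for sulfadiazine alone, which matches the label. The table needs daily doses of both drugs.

Do I need a trimethoprim measurement before filling in its column? I would if the product had been made into concentrated stock and pumped into the drinking water. On that route, the less soluble drug can be left behind, probably as precipitate, so a good sulfonamide result says little about its partner. Each would need assaying at the trough.

These calves swallowed whole boluses, though. Neither drug entered the pump or pipes, and there was no opportunity for the two to separate before ingestion. The labelled 5:1 ratio applies, and I can leave the water records aside.

For each calf, I'll multiply the daily bolus count by the labelled content and divide by body weight. A 80 kg calf given two boluses received 2,000/80 = 25 mg/kg sulfadiazine and 400/80 = 5 mg/kg trimethoprim.

I'll head the columns "administered oral dose", since absorption is a separate question, and state that the values come from label content and the dosing log. I can finish the table today with no further assays.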